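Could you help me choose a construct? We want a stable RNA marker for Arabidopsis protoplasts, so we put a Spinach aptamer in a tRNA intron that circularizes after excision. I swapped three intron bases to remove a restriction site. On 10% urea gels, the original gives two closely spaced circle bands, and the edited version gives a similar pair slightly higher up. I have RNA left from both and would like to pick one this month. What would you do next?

Sequence the junction in each of the four bands before rejecting either construct. Excise and elute them, reverse transcribe, amplify with outward-facing primers, and align the reads to the matching precursor. Look for added exon bases or missing intron bases.

Choosing by gel appearance could waste a good marker. Circles can retain structure in urea, three substitutions can slow one without lengthening it, and a doublet can yield a single junction. For now, call the shift unexplained. If all four junctions agree, no splicing change was detected, and folding or base modification becomes your leading, untested explanation.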